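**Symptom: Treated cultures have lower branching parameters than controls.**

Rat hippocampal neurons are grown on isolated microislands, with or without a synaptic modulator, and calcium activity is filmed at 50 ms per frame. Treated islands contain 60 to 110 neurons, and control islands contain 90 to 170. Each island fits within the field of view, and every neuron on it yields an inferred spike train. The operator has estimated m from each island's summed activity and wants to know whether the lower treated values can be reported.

The usual approach is to apply multistep regression to all recorded neurons, and its flaw appears when those neurons are a small, fixed part of a larger network. Combined with slow frames, such sampling depresses m, so groups must ordinarily be compared at one adequate cell count.

Here, however, each island is a whole network and all of its neurons are recorded. No cells go unobserved, and frame summation alone does not cause this bias. Discarding neurons to equalise counts would introduce the very sampling that causes trouble.

**Action:** Keep every neuron. Form the summed activity A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k over a shared lag range lasting several autocorrelation times. Carry out the routine stationarity checks against an offset exponential and a straight line, and confirm that shuffling frames leaves slopes near zero.

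If these checks pass, compare the groups with one value per island and report the result. Give the island sizes as well, because a smaller network may really behave differently.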